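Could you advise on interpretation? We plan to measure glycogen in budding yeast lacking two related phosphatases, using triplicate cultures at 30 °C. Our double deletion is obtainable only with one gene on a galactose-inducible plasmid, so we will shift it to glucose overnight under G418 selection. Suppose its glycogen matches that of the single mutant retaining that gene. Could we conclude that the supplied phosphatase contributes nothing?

That conclusion assumes a protein is absent while its gene remains in the cell. Repressed copies can still supply some product. They are often kept because they were necessary during construction, yet recovering a mutant and maintaining one are different tests.

A trace of your phosphatase could hold glycogen at the single mutant's level, making you dismiss a real contribution. G418 and plasmid carriage could push it in either direction. Whether such a plasmid is dispensable depends on the gene pair, so for your strain this is a suspicion to check.

Before relying on shutoff, see whether the finished strain can live without its plasmid. Freeze it, passage independent cultures in YPD without G418, and keep the first drug-sensitive colonies. Verify both deletions and plasmid loss by PCR, including primers inside the supplied gene. Sequence the parent and the strain before and after curing. For any additional mutation, ask whether restoring the gene impairs growth and whether disrupting it alone changes glycogen. If the null passes, measure glycogen and growth beside plasmid-free wild type and single mutants, with neither G418 nor galactose.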